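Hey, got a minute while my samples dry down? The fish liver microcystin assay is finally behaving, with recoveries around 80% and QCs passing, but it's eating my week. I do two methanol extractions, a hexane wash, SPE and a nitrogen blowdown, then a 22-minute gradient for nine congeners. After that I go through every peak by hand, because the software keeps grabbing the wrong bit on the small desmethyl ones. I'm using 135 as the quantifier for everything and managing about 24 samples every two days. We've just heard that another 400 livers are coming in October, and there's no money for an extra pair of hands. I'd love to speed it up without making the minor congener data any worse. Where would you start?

I'd start with the peak review, since the gradient can run overnight and you can't. The 135 fragment is shared by most microcystins and can be noisy in liver, so try more selective quantifiers for the desmethyls, such as 539 for [D-Asp3]MC-LR. Qualify that one on 375, since coeluting isomers missing an Adda methyl can inflate 135. Both ions are weaker, so recheck your quantitation limit in liver. Tighten the retention windows, reprocess a few hand-integrated batches, and if they agree, review only flagged peaks and those near the quantitation limit.

Next, try 48 samples per batch, with 96-well SPE if you can borrow a manifold. Test dropping the hexane wash or second extraction separately on six split livers, including fatty, naturally contaminated ones. Keep a shortcut only if minor congener results and signal-to-noise hold.

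Leave the gradient's separating stretch alone, because the desmethyl isomers need it.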